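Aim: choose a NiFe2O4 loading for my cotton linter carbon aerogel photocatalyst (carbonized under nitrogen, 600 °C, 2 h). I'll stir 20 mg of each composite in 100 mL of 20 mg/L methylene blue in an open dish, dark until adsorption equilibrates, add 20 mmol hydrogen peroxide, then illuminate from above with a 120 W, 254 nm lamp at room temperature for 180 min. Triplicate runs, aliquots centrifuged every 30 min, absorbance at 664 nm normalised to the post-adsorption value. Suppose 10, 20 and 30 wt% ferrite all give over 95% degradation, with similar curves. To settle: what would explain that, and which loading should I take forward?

I first ask what a dye-bleaching test relies on. It suits a semiconductor illuminated at wavelengths that the solution barely responds to, so that the solid does nearly all the photochemistry. Here that condition fails, because hydrogen peroxide absorbs at 254 nm and splits directly into hydroxyl radicals.

How large is that background? I have 0.2 M peroxide against roughly 60 µM dye, a 3,000-fold excess. With an absorption coefficient near 19 per molar per centimetre, peroxide alone gives an absorbance of about 4 per centimetre, capturing most of the UV in the top few millimetres. If only 0.1 W were absorbed, that would supply roughly 2 mmol of photons in 180 minutes, and a comparable amount of radicals, against just 6 µmol of dye. Even with heavy radical scavenging by the peroxide, that should be enough to bleach it.

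The method also assumes that light absorbed by the solid is useful. This composite is mostly black carbon, which largely turns light into heat, and at 0.2 g/L it must compete with the peroxide for photons. Ferrite may add some photo-Fenton activity, but similar curves across a threefold loading range fit a shared reaction in solution. Dark equilibration does not correct for that.

The likeliest explanation is therefore UV/peroxide bleaching, and I would not choose a loading from these results. I'd run lamp plus peroxide without solid, expecting similar or even faster colour loss, alongside lamp-only, ferrite-free aerogel and dark peroxide-plus-composite controls. Then I'd compare loadings under light above 420 nm with a few millimolar peroxide, sampling early and matching post-adsorption dye concentrations. I'd take forward the lowest loading that gives close to the best rate above those blanks.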